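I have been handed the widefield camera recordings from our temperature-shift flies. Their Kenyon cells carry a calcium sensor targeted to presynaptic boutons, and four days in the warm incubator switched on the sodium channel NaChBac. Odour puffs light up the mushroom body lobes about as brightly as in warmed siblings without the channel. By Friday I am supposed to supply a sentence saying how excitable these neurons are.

These movies arise from calcium entering boutons, which can happen without spikes. After days of NaChBac expression, that signal can recover while firing stays almost absent, whichever microscope collects it. My sentence will have to wait.

I need somatic whole-cell recordings on day four from both warmed groups. I will hold near −60 mV, inject increasing one-second currents and count only fast spikes. Fewer spikes at matched current means suppression, however bright the lobes. Failing a patch rig, I will borrow the two-photon and average odour ΔF/F over every cell body, silent ones included.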